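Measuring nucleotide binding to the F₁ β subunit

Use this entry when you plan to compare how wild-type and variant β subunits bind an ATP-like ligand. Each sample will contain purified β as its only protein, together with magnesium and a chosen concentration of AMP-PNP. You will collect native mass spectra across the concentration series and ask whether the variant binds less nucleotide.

1. Check whether a ring must form. In reconstitutions of one bacterial F₁, AMP-PNP gives spectra ending at α₂β₂γε, while ATP, ADP and ATPγS give whole rings. Laboratories disagree on this, so assembly work needs its own comparison against wild type with ATP. Here β is alone, and no ring is required.

2. Record each protein without ligand, to establish its unbound mass.

3. Keep instrument settings identical, so that bound fractions are comparable.

4. Titrate with AMP-PNP as usual, because it is a reasonable non-hydrolysable ligand for this purpose.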